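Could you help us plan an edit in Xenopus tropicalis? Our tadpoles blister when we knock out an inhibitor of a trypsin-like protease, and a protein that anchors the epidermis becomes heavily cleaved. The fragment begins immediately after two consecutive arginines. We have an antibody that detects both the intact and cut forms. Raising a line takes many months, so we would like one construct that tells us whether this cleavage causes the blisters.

Put glutamine in place of the second arginine, your mapped P1 residue, and keep the first. Glutamine takes away the charge that the enzyme recognizes with little change in bulk.

With such slow breeding, altering both may feel safer. However, one change can stop most of the cutting, while two can leave an anchor that barely works. Those tadpoles might blister because of your edit, and you could wrongly dismiss cleavage as the cause.

First, try the construct in cells. Drop it if it fails, but do not take correct levels, surface delivery or dimer formation as evidence that it will hold skin together. Even normal staining in tissue cannot establish that.

Second, start breeding anchor knockouts and protease knockouts now. You will need both, plus wild types, to judge homozygous edited animals that still have the inhibitor. Follow survival, examine sections and quantify dye penetration. If your line looks like the anchor knockout, it cannot answer the question. If it looks like the protease knockout, the anchor probably needs some normal processing.

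Third, run healthy, inhibitor-null and edited inhibitor-null tissue on one blot. Divide cut by intact signal to get r for each, and calculate suppression as (r_inhibitor-null − r_edited) / (r_inhibitor-null − r_healthy). A value near one means that the excess cutting is largely gone. If much remains, map it before changing more residues.

Fourth, count blisters at a stage when inhibitor-null animals are affected and animals carrying only the edit still have normal skin.

Finally, if blisters persist, remove the protease from the edited inhibitor-null line. Improvement without any further decline in cleavage means that the enzyme is probably doing something else. Check total anchor protein as well, since it could disappear without being cut.

This advice comes from a single mouse protein, and even one substitution may impair yours, so keep all the comparison groups.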